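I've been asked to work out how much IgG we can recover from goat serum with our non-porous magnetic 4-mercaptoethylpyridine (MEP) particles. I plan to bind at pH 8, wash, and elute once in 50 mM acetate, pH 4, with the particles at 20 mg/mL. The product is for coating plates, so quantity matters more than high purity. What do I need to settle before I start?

I need to settle the acetate strength, or my figure could badly understate what these particles can deliver. With rabbit antibody at this particle concentration, 50 mM frees less than a fifth of what is bound, whereas 0.5 M frees roughly three-quarters, at lower purity. Findings vary between labs and the gain isn't established for goat IgG, so I'll try both.

I'll split one loaded, washed batch and shake each half for ten minutes at 20 mg/mL, one in each buffer. For the stronger one I need roughly 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4. Then I'll measure IgG, purity and eluate pH. The IgG assay must be specific, since any extra albumin would inflate a total protein reading.

If 50 mM gives enough, I'll keep it. If it falls short and its eluate is well above pH 4, I can try titrating that slurry back to 4. Otherwise, my first move will be two elutions with 0.5 M, ahead of any more acidic buffer.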